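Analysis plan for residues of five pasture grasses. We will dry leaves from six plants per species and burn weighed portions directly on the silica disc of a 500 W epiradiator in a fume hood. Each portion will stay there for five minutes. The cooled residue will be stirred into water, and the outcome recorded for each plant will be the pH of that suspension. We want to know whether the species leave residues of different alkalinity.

Placing grass directly on a 500 W disc is a problem when the aim is to compare ignition delays. The leaves flame instantly, and such comparisons are therefore run on wire mesh 1 cm above the surface. Our outcome is the pH of what remains after a fixed heating period. No delay enters the analysis, so immediate flaming costs us nothing, whatever causes it. The bare disc also keeps fine residue that could fall through a mesh.

We will proceed as follows.

1. Dry all leaves at 70 °C for at least 48 hours, cut them to a common length and weigh equal portions.

2. Let the heater reach a steady temperature, and burn the samples in random order so that any drift is spread across species.

3. Place each portion in the centre of the disc and leave it for the full five minutes. Keep the hood airflow constant and shield the sample from draughts that could carry ash away.

4. Switch off, allow the disc to cool, and brush the residue into a labelled vial. Clean the surface and reheat it before the next portion. If one burn yields too little, pool the same number of burns for every plant.

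5. Weigh the residue and add deionised water at one fixed ratio of water to residue. Use the same stirring and settling times throughout.

6. Read the pH with a meter calibrated that day, using buffers that cover the alkaline range. Average any repeat readings so that each plant contributes one value.

7. Fit a one-way analysis of variance with species as the factor, giving 30 values and 25 residual degrees of freedom. Inspect the residuals, then report species means and Tukey-adjusted pairwise differences with 95% confidence intervals.

The results will describe residues made under this heating schedule, and all samples will be burnt on the disc as planned.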